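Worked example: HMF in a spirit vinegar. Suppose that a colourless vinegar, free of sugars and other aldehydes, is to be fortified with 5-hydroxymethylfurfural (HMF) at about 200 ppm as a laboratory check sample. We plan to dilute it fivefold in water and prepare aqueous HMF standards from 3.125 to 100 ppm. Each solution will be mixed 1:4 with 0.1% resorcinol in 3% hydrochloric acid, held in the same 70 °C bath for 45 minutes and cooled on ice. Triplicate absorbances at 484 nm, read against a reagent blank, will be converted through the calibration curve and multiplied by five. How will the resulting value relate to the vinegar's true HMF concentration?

Let's start with what this chemistry relies on. Resorcinol in hot acid is the classic test for ketose sugars, which form HMF and then give colour. To measure existing HMF, we need a sample without those sugars, competing aldehydes or background colour. Our vinegar meets all three conditions.

Could the fairly weak acid leave much of the HMF unreacted? It could, but we only need the same fraction to react in samples and standards. Even our top standard gives only about 0.16 mM HMF in the tube, against about 7 mM resorcinol. With that excess, the fraction reacting should depend little on HMF concentration, and the calibration would capture any modest curvature. Since every tube shares the same bath and timing, incomplete reaction costs sensitivity without biasing the result.

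Could the vinegar's own acid change the rate? If we assume 5% acetic acid, the two dilutions leave about 0.2%, or roughly 0.03 M. It is almost entirely un-ionized in roughly 0.7 M hydrochloric acid, so the sample and aqueous standards react at practically the same acidity.

We should therefore read about 40 ppm in the diluted vinegar, comfortably within the calibration range, and multiplying by five gives about 200 ppm. The 1:4 reagent mixing needs no further correction because the standards undergo it too. The result should match the vinegar's true HMF concentration within ordinary analytical error.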